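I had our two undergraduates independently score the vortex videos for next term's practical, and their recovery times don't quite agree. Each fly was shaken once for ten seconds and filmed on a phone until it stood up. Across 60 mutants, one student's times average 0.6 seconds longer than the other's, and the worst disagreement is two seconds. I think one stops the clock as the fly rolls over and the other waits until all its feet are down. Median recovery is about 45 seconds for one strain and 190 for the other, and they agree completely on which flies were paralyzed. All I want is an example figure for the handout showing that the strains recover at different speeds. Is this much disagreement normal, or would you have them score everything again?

That much disagreement is normal for hand scoring, and I wouldn't have them redo anything. Your strains differ by about 145 seconds, so even the worst discrepancy of two seconds can't affect the conclusion. A small offset is just what you'd expect if one student stops at rolling over and the other at standing.

For the figure, average their two times for each fly and plot one dot per fly, grouped by strain, with a line at each median. Give the number of flies in the caption, along with the ten-second vortex and a note that times are the mean of two observers.

In the handout, define the timing explicitly, for example from the moment the vortexer stops until the fly stands on all six legs, so that next term's class uses the same endpoint.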